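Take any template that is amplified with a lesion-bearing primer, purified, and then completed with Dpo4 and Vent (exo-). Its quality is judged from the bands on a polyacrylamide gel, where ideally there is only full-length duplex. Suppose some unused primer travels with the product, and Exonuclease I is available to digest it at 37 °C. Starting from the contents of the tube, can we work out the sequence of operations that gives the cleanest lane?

Each band represents DNA that survived digestion. Exonuclease I consumes single strands, so any primer converted to duplex survives. That conversion requires primers, polymerase and dNTPs together, and the finished bypass reaction supplies all three. Direct digestion can indeed yield primer dimers, as informal bench observation shows, probably because Dpo4 extends briefly paired primers at 37 °C.

It follows that either the primers or the means of extending them must be gone beforehand. Here primers remain, so remove both polymerases and the dNTPs on a silica column immediately after bypass, restore a compatible magnesium buffer, and then digest.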